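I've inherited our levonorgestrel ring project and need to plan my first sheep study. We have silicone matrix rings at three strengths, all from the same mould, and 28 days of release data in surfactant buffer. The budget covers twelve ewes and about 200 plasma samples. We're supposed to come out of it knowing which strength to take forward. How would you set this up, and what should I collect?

I'd run three parallel groups of four ewes for 28 days, measuring both plasma levels and the drug left in every used ring. With groups this small, plasma may not separate neighbouring strengths, and residual content gives you an independent measure of dose.

1. Agree the decision rule first, such as the lowest strength that meets your target daily release and sustains plasma levels through week four. Human plasma thresholds are only a rough guide because clearance and protein binding differ.
2. Randomise non-pregnant, preferably parous ewes by weight. Try a placebo for fit, then check retention daily.
3. Take 16 samples per ewe: predose, 2, 4 and 8 hours, days 1, 2, 4, 7, 10, 14, 18, 21, 25 and 28, then 6 and 24 hours after removal. That uses 192.
4. Book an LC-MS/MS assay that reaches about 25 pg/mL in sheep plasma, and freeze duplicate aliquots at minus 80°C.
5. Record discharge and irritation, and bank weekly vaginal fluid swabs, taken after bleeding.
6. Rinse, dry and individually bag used rings. Extract them alongside at least three unused rings per batch and your in vitro rings, if you still have them.
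7. Compare AUC, day 28 concentration and milligrams released, plotting each animal. Expect declining levels from a matrix, and probably slower release than in surfactant.

Before booking animals, check what fraction of the load came out in vitro. If it was only a few percent, loss in sheep could disappear into assay error. In that case, I'd move about 24 samples to an IV dose in three ewes beforehand, so you can estimate absorption from clearance.

Also run all three strengths in simulated vaginal fluid without surfactant. A poorly soluble drug may saturate the little fluid in the vagina, so strengths that separate in surfactant can deliver the same dose. Overlapping curves are only a warning, since absorption may keep up with your rings in the ewe. The used rings will show whether release really levels off.

If the surfactant profiles are very close, a crossover will separate them better, though it takes over three months and allows only five samples per period. If two strengths still tie, take the lower, unless the product must last well beyond 28 days.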